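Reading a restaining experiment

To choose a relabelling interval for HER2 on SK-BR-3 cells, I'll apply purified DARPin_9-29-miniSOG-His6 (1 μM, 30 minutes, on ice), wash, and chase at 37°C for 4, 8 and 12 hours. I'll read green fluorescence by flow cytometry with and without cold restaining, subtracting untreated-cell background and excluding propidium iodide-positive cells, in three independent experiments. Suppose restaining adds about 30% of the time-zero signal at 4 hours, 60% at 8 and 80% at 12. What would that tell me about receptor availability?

Cold restaining labels only unoccupied surface sites, and subtracting the matched sample without restaining removes whatever fluorescence remains from the first round. The increment therefore measures what is available to bind again.

Could miniSOG make the probe stick independently of HER2? To distort these figures, that binding would have to survive washing and rival roughly a million receptors per SK-BR-3 cell. That is unlikely for a small, soluble domain fused to an independently folding DARPin with nanomolar affinity. Nonsaturable sticking would also add a similar amount at each restain, so it would not explain a climb from 30% to 80%.

Since 1 μM should be near saturation, free surface HER2 has recovered to about 30%, 60% and 80% of its starting level, reaching half at roughly 6 to 7 hours. Recycling, new synthesis and probe dissociation could all contribute, and each supplies sites you can label. Relabel at 12 hours for the most binding among the times tested, or at 8 hours if about 60% is enough.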